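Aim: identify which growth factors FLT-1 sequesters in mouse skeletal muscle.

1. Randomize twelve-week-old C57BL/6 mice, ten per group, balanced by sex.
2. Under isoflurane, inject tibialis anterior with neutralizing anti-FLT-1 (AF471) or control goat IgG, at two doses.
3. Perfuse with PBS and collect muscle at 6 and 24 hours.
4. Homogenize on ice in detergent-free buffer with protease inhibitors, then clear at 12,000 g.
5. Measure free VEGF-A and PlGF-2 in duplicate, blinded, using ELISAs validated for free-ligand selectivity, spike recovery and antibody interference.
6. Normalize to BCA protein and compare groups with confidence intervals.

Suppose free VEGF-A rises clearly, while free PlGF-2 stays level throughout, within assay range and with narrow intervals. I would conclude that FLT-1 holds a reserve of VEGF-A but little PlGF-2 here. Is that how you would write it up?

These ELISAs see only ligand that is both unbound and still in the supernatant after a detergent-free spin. Anything still attached to FLT-1 is invisible, so I need to ask whether AF471 actually dislodges PlGF-2. Its neutralizing label cannot settle that. It had to be tested, and the little evidence available suggests that, at least on recombinant receptor, it releases VEGF-A yet leaves PlGF-2 in place.

Your controls would all pass regardless. Selectivity, spike recovery and interference tests show that free PlGF-2 can be measured, without showing that any was freed. Control IgG covers injection effects, and the VEGF-A rise supports delivery. Both doses and times use the same antibody, and consistent failure to displace would give narrow intervals too.

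I would report VEGF-A sequestration as supported and PlGF-2 as unresolved. Before saying more, load immobilized FLT-1 with each ligand at 2 ng/ml for two hours, then compare retained ligand after six hours with AF471 or control IgG, keeping ligand constant. If PlGF-2 stays bound, your flat result cannot exclude a reserve.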